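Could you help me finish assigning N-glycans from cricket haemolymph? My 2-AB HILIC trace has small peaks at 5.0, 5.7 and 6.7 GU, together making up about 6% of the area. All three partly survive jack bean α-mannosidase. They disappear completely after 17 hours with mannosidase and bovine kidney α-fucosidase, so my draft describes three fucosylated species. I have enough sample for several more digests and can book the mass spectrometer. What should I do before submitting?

Your priorities are a separate glucosaminidase digest and a mass for each peak, because all three may lack fucose. Core fucose gives mannose arms no protection, whereas terminal GlcNAc does. Your fucosidase may supply enough β-N-acetylglucosaminidase over 17 hours to remove that protection.

1. Read the certificates for both enzymes. Kidney fucosidase can contain up to about 0.2% glucosaminidase, plus 0.1% mannosidase and galactosidase. Add the substrates of any listed activities to your candidates.

2. Prepare an undigested control and three single-enzyme digests using glucosaminidase, mannosidase and fucosidase. A peak that responds to glucosaminidase and at least partly resists mannosidase has terminal GlcNAc, although it might have fucose too.

3. Track the products. If your peaks are Man3GlcNAc2, Man4GlcNAc2 and Man5GlcNAc2 with one extra GlcNAc each, uncapping will bring them to about 4.3, 5.2 and 6.2 GU. Core fucose loss gives a similar shift, around 0.5 GU, and both routes end near 2.6 GU in the combined digest. Neither shift size nor endpoint settles the matter.

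4. Determine each composition by mass spectrometry. Fucose accounts for 146.06 Da and GlcNAc for 203.08 Da. Fucose confirmed this way stands regardless of enzyme purity, and only then is linkage worth investigating.

5. Challenge your fucosidase lot with a GlcNAc-terminated standard lacking fucose, using your substrate amount, dose and 17-hour incubation. This matters because the contamination explanation rests on indirect evidence and preparations vary. If GlcNAc comes off, repeat with recombinant fucosidase, or shorten the digest while confirming that it still cleaves a fucosylated standard.

6. Until then, describe each peak as "partly mannosidase-resistant, possibly GlcNAc-terminated, with fucose unconfirmed and loss possibly due to glucosaminidase contamination". Omit all three from the fucosylated total.

Take their abundances from the undigested trace, since mannissidase-treated traces can lose anything from a modest share to most of such a peak.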